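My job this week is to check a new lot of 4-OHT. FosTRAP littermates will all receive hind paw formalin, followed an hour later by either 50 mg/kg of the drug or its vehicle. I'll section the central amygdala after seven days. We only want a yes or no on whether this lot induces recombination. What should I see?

The procedure that delivers the stimulus also drives my readout, and such background can hide an effect when it enters the baseline. Bare plastic controls in disinfection tests do this by removing bacteria themselves, probably through adhesion. In formalin mapping, early dosing captures neurons excited by handling and the needle, which is why a five-hour wait separates formalin from saline better.

For that to mislead me, though, I would have to care what activated the cells. I may well label needle-responsive neurons, but they need working 4-OHT just as formalin-responsive ones do, and the vehicle mice get none. Either kind answers my question.

I'll dose at one hour as planned. A good lot should give clearly more labeled cells than the sparse drug-independent labeling in vehicle mice.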